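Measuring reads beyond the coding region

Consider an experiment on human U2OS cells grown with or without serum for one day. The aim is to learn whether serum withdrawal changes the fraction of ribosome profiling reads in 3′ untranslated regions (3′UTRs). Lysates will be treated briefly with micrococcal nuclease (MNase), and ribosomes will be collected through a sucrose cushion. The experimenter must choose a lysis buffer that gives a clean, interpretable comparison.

It is tempting to add salt to strip away material unrelated to translation, but this can backfire. In U2OS cells digested mildly with MNase, the 3′UTR share is higher at 350 mM salt than at 100 mM, reaching a fifth to a quarter of mRNA reads. Heavier digestion reduces it. Salt is therefore a digestion condition, and must be identical across compared samples. Because results vary between laboratories, begin with a pilot.

1. Divide one batch of cells three ways before lysis, allowing duplicates of each preparation.
2. Prepare buffer containing 5 mM MgCl2, 5 mM CaCl2, 1% NP-40 and 1% deoxycholate. Include 100 mM KCl for the first preparation and 350 mM for the other two. Keep each sample under 1 ml.
3. Digest the first two with 100 U MNase for 40 minutes at room temperature. Digest the third with 600 U for 2.5 hours.
4. Isolate ribosomes identically and sequence. For each library, divide 3′UTR reads by all mRNA reads.
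5. Compare each alternative with the mild, high-salt preparation. If lower salt or heavier digestion cuts the share by more than the duplicates differ, use that variable to control it.
6. If the shares are similar, try another dose range, since every sample may have been overdigested or underdigested. If they still match, keep the usual protocol.

The pilot detects the effect without explaining it. High salt may spare the fragments by making digestion milder, and they could be either weakly protected by ribosomes or incompletely digested RNA. Although they co-purify with ribosomes, their counts alone do not establish translation or ribosome occupancy.

Reserve mild high-salt digestion, which prevents reading frame analysis, for work that seeks these fragments and will test their origin. For the serum comparison, choose lower salt or fuller digestion, and fix salt, detergent, enzyme dose and time throughout.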